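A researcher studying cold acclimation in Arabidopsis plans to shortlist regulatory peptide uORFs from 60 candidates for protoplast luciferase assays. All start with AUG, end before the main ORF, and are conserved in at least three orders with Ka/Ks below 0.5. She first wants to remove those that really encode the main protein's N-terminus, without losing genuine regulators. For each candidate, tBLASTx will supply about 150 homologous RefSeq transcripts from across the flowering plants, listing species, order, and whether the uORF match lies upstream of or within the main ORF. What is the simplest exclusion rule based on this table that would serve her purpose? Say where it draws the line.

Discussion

The rule must separate two kinds of conserved coding sequence. A true N-terminus, made to look like a uORF by an unusual Arabidopsis splice form or annotation, should lie within the main ORF in many other species. An independent peptide should lie upstream in nearly all of them. Both experience purifying selection, so Ka/Ks cannot distinguish them, and position must decide.

The first option is to exclude any candidate with a single match inside a main ORF. However, RefSeq supplies annotation errors along with homologues, because many plant transcripts are computational models. A missed stop or wrong splice junction can fuse a real uORF to its neighbour. If just 1% of records were independently affected, about 78% of genuine candidates would show at least one fusion among 150 hits. The rule therefore needs a proportion.

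Next, tBLASTx translates all six frames, so short queries can collect incidental matches within coding regions. These should usually be a minority beside the true homologues of an already conserved peptide, and a proportion tolerates them too. Uneven sampling could also let grasses or crucifers dominate the count. Yet a true N-terminus should be fused across most lineages, so weighting by order would probably move few candidates, while giving orders with one record undue influence.

Finally, transcripts with incomplete leaders lose upstream matches, inflating the fused share for genuine regulators. That argues against a very low cutoff. Conversely, some true N-termini will be annotated as upstream in other species too, which argues against demanding a majority.

She should divide the number of transcripts matching within the main ORF by the total matching in either position, and exclude candidates scoring 30% or more, about 45 of 150. Everything below that stays eligible. The exact line is a judgement, but the two classes should mostly fall well to either side, so this single rule is very likely adequate for a shortlist that luciferase assays will then test.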